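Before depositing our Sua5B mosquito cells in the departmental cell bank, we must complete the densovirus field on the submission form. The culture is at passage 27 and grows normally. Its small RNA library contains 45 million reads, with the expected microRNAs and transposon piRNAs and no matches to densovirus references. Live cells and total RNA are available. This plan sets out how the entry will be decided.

Entering "virus-free" now could send an infected culture to everyone who orders it. Mosquito cells can carry densovirus and grow well while producing no detectable viral small RNAs, even if the same line produces them abundantly elsewhere. Evidence on how often this happens is thin, so our own cells must be assayed. The provisional entry will read "undetermined; no viral small RNAs detected."

We will amplify two separate viral targets and ribosomal protein S7 from random-primed cDNA, including a positive template, a blank and reactions lacking reverse transcriptase. RNA will be tested untreated, after DNase and after RNase. A product that withstands DNase and needs reverse transcription indicates transcripts, whereas one that withstands RNase indicates DNA, which we will check by PCR on a DNA extract. If the targets disagree, we will test further regions, since an integrated fragment could explain a lone product.

A confirmed positive will be entered as infected. A negative with working controls will be entered as "virus not detected." The sequencing result will be listed separately, and no additional sequencing is planned.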